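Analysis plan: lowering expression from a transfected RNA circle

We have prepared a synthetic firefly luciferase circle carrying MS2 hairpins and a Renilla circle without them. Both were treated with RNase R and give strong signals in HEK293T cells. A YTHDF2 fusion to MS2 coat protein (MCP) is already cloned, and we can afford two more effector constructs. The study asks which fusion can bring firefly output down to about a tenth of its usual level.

The two new constructs will be MCP fusions of CNOT7 and DCP1A. Excluding these deadenylation and decapping factors because circles lack ends would discard repressors that can remove over 90% of output. YTHDF2 may remove only around 40%, although that expectation applies to plasmid-derived circles. Catalysis is a poor guide, since inactive CNOT7 still represses, and DCP2 cannot be assumed to substitute for DCP1A.

Each well of a 96-well plate, seeded with 20,000 cells the previous day, will receive 75 ng of capped, tailed effector mRNA and 12.5 ng of each circle. Flag-MCP will be the neutral control.

The primary outcome at 48 hours will be remaining output, defined as firefly/Renilla with effector divided by firefly/Renilla with Flag-MCP. A fusion will pass if this is about 0.1 or less, raw Renilla stays steady, and hairpin-free firefly is spared.

Because supporting evidence is narrow, we will rank all three fusions side by side in independent transfections. We will verify circle purity by electrophoresis and claim degradation only with junction-spanning RT-qPCR support.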